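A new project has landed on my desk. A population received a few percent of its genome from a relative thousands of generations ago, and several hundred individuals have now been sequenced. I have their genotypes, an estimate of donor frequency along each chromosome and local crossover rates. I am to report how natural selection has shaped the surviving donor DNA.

These frequencies come from software that recognizes donor tracts in each genome, after which the calls are averaged. Recombination has been shortening those tracts ever since admixture, and the shortest escape recognition. Where crossovers are scarce, tracts stay longer and get found more often. Averaging preserves that tilt, so a straightforward correlation in small windows could come out negative and suggest that donor DNA was beneficial.

I therefore need several callers, each summarized by mean posterior and by calls at different cutoffs. I'll interpolate everything to even spacing and run a maximal overlap Haar wavelet transform per chromosome, because ordinary windows blend scales. At every scale I'll correlate coefficients between ancestry maps first, and against recombination second, with length weights and a chromosome jackknife.

The maps will probably match poorly below a megabase and well above several, but no universal boundary is known. I'll claim selection against donor DNA where a positive correlation survives every caller and cutoff, plus a check on gene density. Even then, I should mention that callers can share errors.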